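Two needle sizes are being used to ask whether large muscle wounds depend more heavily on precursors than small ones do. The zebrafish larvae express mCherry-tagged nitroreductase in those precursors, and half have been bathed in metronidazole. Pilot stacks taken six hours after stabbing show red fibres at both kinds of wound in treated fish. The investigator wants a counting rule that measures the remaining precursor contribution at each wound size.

The rule follows from what each condition supplies. Unwounded vehicle muscle has only its existing label. Wounding adds damaged fibres and, later, repair. Ablation alone adds mCherry spilled from dying cells. Ablation with wounding puts spilled mCherry beside damaged fibres, which probably absorb it. Only this fourth condition produces the false signal, so subtracting a control cannot remove it.

A larger needle damages more fibres and so could create more false positives. Larger wounds also heal more slowly. The six-hour count could thus suggest the most repair where the least has been completed.

Time separates the sources. In all four conditions, image the same myotomes at constant settings after treatment but before stabbing, hours later, and daily for about three days. Remove fibres red at baseline. Remove those that redden early, only at ablated wounds, and fade. Report both removals. Count fibres gaining durable label from about one to two days, setting the window for each needle from its vehicle group.

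Uptake remains an inference. Resolve doubtful fibres by imaging every ten minutes for a merging mononucleate cell.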